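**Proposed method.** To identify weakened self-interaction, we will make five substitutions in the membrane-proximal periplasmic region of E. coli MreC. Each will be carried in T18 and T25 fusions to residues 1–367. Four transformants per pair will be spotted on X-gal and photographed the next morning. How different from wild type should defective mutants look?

**Review.** The method treats a switched-on reporter as proof of undamaged binding. Wherever a small input is enough to throw a switch, most of that input can vanish unnoticed. In sea urchins, even brief β-catenin production activates skeletal genes, so blocking it just after fertilization falsely suggests that they do not need it.

Here, residual association may be enough for full color. Residues 1–367 include the membrane anchor, and anchored mutants can look no different from wild type, possibly owing to local concentration or bridging proteins. You could wrongly clear all five.

Test the periplasmic domain in the cytoplasm instead:

1. Clone residues 33–367 behind T18 and T25 without a signal peptide, mutating both.
2. Spot overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG, confirming that wild type far exceeds empty vectors.
3. Immunoblot negative fusions.
4. Score stable, pale mutants as defective even if their full-length versions stay blue.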